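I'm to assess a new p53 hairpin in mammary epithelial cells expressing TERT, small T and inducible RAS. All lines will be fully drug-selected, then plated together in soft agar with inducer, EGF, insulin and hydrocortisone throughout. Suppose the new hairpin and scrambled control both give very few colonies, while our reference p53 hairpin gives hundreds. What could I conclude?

Poor transduction is the obvious worry, but selection will remove cells without a construct.

I would be accepting a negative from well-fed cultures alone, and undemanding conditions can conceal what a factor does. Vibrio bacteria can similarly seem poor at DNA uptake when just one regulator is induced, probably because a second is scarce.

In my cells, constant supplements can hide p53 loss by letting p53-intact controls form abundant colonies. That requires a high background, though. My supposed controls barely grow, and the reference hairpin shows that this very medium reveals p53 loss. Nothing is being masked by control growth.

I could therefore take the result at face value: the new hairpin fails to reproduce the reference hairpin's effect on colony formation. I'll keep complete medium throughout, feed with fresh inducer every two to three days, and count at three weeks.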